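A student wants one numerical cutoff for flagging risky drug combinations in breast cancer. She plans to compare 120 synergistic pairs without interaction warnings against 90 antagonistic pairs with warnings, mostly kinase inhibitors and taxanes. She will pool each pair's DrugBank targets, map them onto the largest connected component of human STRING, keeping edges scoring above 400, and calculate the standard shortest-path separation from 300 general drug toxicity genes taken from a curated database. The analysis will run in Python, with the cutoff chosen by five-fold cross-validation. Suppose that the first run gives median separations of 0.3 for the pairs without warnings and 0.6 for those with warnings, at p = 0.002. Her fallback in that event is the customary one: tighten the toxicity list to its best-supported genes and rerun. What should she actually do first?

Notice the direction first: the warned pairs are farther from the toxicity genes, the opposite of what her idea predicts. A noisy list would usually blur a difference, so noise alone explains this poorly.

Would tightening help anyway? A very long list lies close to everything, while a very short one is more specific but depends on where a few genes happen to sit. With 300 genes in a dense STRING network she may well lack specificity, but the best-supported genes tend to be well-studied hubs, so pruning could exchange one bias for another.

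The targets worry me more. Standard separation is the mean nearest-neighbour distance between the sets minus half the sum of their internal distances. Adding targets can bring a pair closer to the toxicity genes, lowering the score, but can also bring its targets closer to one another, raising it. Related targets add little reach and much compactness, and that describes the tubulins listed for taxanes and the families hit by kinase inhibitors. For illustration, internal distances of 1.0 versus 1.6 would produce her whole 0.3 gap with no difference in distance to toxicity genes. Editing the toxicity list cannot touch that term.

Neither the p value nor cross-validation excludes this, because a drug class effect would recur in every fold. Nor can these groups separate warnings from antagonism, since the labels coincide.

I am confident that pruning is premature, although target compactness is only my leading suspect. She should first keep the target sets fixed and rerun against many random, degree-matched lists of 300 genes, recording the between-set and within-target terms separately. If the gap persists with random lists, it is not specific to toxicity, and she should not build a risk cutoff on it.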